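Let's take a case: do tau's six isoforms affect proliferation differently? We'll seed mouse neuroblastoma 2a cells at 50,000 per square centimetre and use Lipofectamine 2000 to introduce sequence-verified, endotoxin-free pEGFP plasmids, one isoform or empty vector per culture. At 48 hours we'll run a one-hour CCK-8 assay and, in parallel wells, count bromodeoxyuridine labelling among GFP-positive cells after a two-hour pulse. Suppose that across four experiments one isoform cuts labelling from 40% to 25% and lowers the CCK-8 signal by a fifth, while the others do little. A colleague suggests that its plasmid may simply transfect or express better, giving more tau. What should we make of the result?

I'll follow the tau from plasmid to readout. First, the DNA has to enter cells, and a plasmid that reached more of them could have a larger effect on CCK-8, which averages the whole well. But bromodeoxyuridine is scored only among GFP-positive cells, so a larger transfected fraction cannot by itself turn 40% into 25%.

Next, the plasmid becomes protein, and gating on GFP doesn't equalize the amount per cell. Could that explain it? These are clean, verified constructs with the same backbone and promoter, differing by at most about 270 bases in roughly six kilobases. I would expect modest differences in average expression, while expression among individual transfected cells spans orders of magnitude. The six dose distributions should therefore overlap heavily. For five isoforms to do little while one cuts labelling by nearly two-fifths, I would need a large, consistent expression advantage or an unusually sharp threshold. Neither is excluded, but nothing here suggests either.

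Finally, the cells become a signal. CCK-8 measures reducing activity, so its fall could reflect altered metabolism or cell loss. The labelling independently shows that fewer of the remaining transfected cells are synthesizing DNA. A smaller fall in the whole-well signal also fits, since untransfected cells dilute the effect and differences in cell number take time to accumulate. Some cell death could contribute, but it isn't needed to explain the numbers.

I would take the result as good evidence that this isoform reduces proliferation more than the others when overexpressed in neuroblastoma 2a cells. Unequal expression is an unlikely explanation. To answer the colleague directly, I would compare labelling at matched GFP intensities in the existing samples, assuming the tau is GFP-fused, and I would expect the difference to remain.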